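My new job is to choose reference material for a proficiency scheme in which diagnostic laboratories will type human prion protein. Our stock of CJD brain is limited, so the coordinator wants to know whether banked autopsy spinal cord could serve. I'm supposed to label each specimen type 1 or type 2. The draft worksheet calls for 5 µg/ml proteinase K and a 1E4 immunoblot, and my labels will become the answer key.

A 19 kDa band on a gently digested 1E4 blot has more than one possible source. At 5–10 µg/ml proteinase K (PK), type 1 PrP^Sc produces it, and largely PK-sensitive PrP^Sc can as well. I would have expected incomplete digestion to leave a bigger fragment, but here it looks smaller. This is known from autopsy brain, in type 1 sporadic CJD and one PK-sensitive inherited form. Whether cord does the same is an open question, so I can't base an answer key on that worksheet. I might end up failing laboratories for correct answers.

The essential revision is a PK dose over 25 µg/ml, where type 1 brain shows its proper dominant 21 kDa band. My sequence will be as follows.

1. I'll treat each candidate with 50 µg/ml PK for sixty minutes at 37 °C. That includes anything already labeled type 2 using 1E4 at 25 µg/ml or below.
2. I'll process established type 1 and type 2 brain and non-CJD tissue in the same batch, and prepare twin membranes for 1E4 and 3F4.
3. With the same load and exposure throughout, those controls have to read 21 kDa, 19 kDa and blank. If one fails, no labels get written until I've fixed the run.
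4. I'll judge each specimen by whichever unglycosylated band dominates. A persistent, strong 19 kDa band supports type 2, while 21 kDa means predominantly type 1.
5. If a specimen loses all signal, it gets no type. Nor can it serve as the panel's negative, because PK-sensitive PrP^Sc would have been erased. To look for that, I'll histoblot frozen sections with thermolysin, 150 µg/ml at 70 °C for an hour, and stain with 3F4 next to non-CJD tissue. That test offers detection only.

I'll revise the worksheet today and shortlist only specimens with a clear type at 50 µg/ml.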